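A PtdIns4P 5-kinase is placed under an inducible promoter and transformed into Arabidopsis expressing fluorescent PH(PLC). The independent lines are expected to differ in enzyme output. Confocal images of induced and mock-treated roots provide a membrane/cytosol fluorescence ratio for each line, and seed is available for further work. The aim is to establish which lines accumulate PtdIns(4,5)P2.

Begin with how the image arises. In a simple equilibrium model, bound sensor divided by free sensor equals L/Kd, where L is accessible, unoccupied lipid and Kd is the dissociation constant. Total lipid does not appear in this expression. If endogenous proteins capture the new product, L may barely change. Rapid turnover might also limit binding. The cause is unresolved, but PH(PLC) can remain cytosolic in roots through a massive rise. Neither spare sensor nor a response to salt excludes this, so an unchanged image cannot justify rejecting a line.

Extraction recovers lipid whether or not a sensor could reach it, which leads to this procedure.

1. For every line and the parent, prepare induced and mock samples, each with at least three replicates of three seedlings about six days old.
2. Label each sample with 10 µCi of ³²P-orthophosphate for about 20 hours. Extract, run thin-layer chromatography, and phosphorimage. Phosphoinositide mass spectrometry is an alternative.
3. Uptake and recovery scale all the spots, so divide them out. Define F2 = PtdInsP2/total labeled phospholipid and F1 = PtdInsP/total labeled phospholipid.
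4. Conversion raises F2 and lowers F1, so also define R = F2/F1. Calculate induced/mock fold changes for all three.
5. Keep lines with parent-like mock levels whose F2 and R rise reproducibly beyond the parent's response. Twofold is an unvalidated starting cutoff, to be adjusted to replicate scatter.
6. Vary dose and time, confirming that product rises as substrate falls. Choose the shortest adequate induction, since root defects can appear within 12 hours.

Substrate consumption also predicts that the PtdIns4P sensor PH(FAPP1), introduced in another color, will leave the plasma membrane. This supports activity but is not calibrated for ranking.

Finally, standard chromatography does not separate isomers, whole seedlings dilute local changes, and falling PtdInsP may contribute to any phenotype.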